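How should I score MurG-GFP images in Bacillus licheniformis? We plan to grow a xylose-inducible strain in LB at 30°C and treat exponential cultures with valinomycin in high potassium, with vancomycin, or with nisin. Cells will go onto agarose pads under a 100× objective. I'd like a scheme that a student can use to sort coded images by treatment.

Best answer: You are asking one marker's position to separate several kinds of damage. A protein that follows a membrane domain goes wherever that domain goes, and unrelated insults can push it into similar clumps. The most striking change may then be the least discriminating.

MurG follows fluid microdomains in B. subtilis. If it does so in your species, a student sorting by bright spots would pool all three treatments, and one expecting depolarization to release the protein could label the nisin cells as valinomycin.

In B. subtilis, valinomycin leaves MurG on the membrane in large foci, with small ones surviving alongside, probably because clustered MreB gathers only some of the domains. Vancomycin also gives large foci, but abolishes the small ones. Nisin gives large foci with cytosolic fluorescence. Those patterns are qualitative, and only a suspicion for B. licheniformis, so establish them on labelled samples first.

Titrate each drug to slow growth by 50–70% without lysis, starting valinomycin near 10 µg/mL with 300 mM KCl and a matching medium control. Treat at an OD600 near 0.3, image at 10 and 30 minutes, and exclude cells that have lost phase density. Give the student three separate columns, for large foci, small foci and cytosolic signal. If the patterns carry over, the last two columns should sort the coded images.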